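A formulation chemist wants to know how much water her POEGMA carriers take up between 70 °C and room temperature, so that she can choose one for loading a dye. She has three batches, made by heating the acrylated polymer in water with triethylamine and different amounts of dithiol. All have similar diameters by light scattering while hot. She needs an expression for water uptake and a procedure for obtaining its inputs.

Above the cloud point, these chains form particles whether or not they are covalently joined. A hot diameter therefore establishes only collapse.

For a sphere that keeps its polymer on cooling, the water gained is ΔV = π(Dcold³ − Dhot³)/6. Keeping that polymer requires a network, and building one requires dithiol and catalyst beside the acrylates. Chains collapsing from water plausibly leave both behind, although this partitioning has not been measured. Her batches may thus dissolve, leaving no meaningful Dcold.

It follows that the reagents should accompany the polymer as it precipitates:

1. Each dithiol consumes two acrylates, so begin with 0.5 × m × a moles, where m is polymer mass and a is moles of acrylate per gram.
2. Dissolve it with polymer (0.5 mg/mL) and catalytic triethylamine in tetrahydrofuran.
3. Drip the fresh solution into three volumes of well-stirred, unsalted water at 70 °C, and hold for two hours, vented under a hood.

She should calculate ΔV only where scattering persists in the cold and reheating restores the size. Because the objects may be clusters, it represents apparent uptake per object.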